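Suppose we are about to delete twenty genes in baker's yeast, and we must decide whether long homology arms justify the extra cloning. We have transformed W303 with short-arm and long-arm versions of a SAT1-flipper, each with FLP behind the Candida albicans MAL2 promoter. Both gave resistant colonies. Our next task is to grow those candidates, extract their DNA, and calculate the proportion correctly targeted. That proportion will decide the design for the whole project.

Grow every candidate as a patch on YPD agar with 10 or 75 µg/mL nourseothricin, using a dose that stops the parent. After a day or two at 28–30 °C, scrape cells for PCR of both junctions. Why plates? Yeast carrying this cassette grows poorly in selective broth, possibly because leaky FLP removes the marker. If you scored thin overnight cultures as failures, you would undercount correct clones and might choose the wrong design. For each arm length, divide the clones confirmed by PCR by all those tested, and then compare.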